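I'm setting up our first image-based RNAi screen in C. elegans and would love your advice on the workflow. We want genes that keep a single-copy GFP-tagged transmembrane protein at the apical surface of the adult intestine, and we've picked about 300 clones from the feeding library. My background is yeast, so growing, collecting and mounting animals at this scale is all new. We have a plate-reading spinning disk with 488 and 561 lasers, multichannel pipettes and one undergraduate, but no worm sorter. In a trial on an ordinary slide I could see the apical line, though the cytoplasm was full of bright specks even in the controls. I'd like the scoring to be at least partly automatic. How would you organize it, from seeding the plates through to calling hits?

I'd feed on 24-well agar plates and image in glass-bottom 96-well plates, about 50 clones per batch, in duplicate. First tackle the specks, which are almost certainly autofluorescent gut granules. Confirm with untagged worms, then try brief heat fixation, which nearly eliminates their fluorescence at 488 and 561 nm and generally preserves transmembrane reporters. Otherwise, image live with a narrow GFP filter and use the 561 channel to mask granules. If that fails, a glo-1 background removes them, but it alters trafficking, so retest hits in wild type.

Seed NGM containing 1 mM IPTG and 25 µg/ml carbenicillin with overnight cultures and induce overnight. Add about 40 bleach-synchronized L1s per well and grow for three days at 20°C. Include empty vector, GFP RNAi and a known trafficking gene such as rab-11.1 on each plate. Repeat clones that arrest growth, starting at L3 or L4.

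Wash the adults off in M9 with 0.01% Triton, let them settle, and rinse twice. To fix, add about 1 ml of 95°C water in polypropylene tubes or deep wells, without levamisole, and cool promptly (pilot a few seconds to a minute). They end up nearly straight and keep for months at 4°C with azide. Live worms go into 10 mM levamisole just before imaging. Find worms at low power, then take short 20x or 40x stacks.

In CellProfiler, measure the apical-to-cytoplasmic ratio and total intensity for at least 15 worms per well. A red, membrane-anchored apical marker makes segmentation much easier and reveals general polarity defects. Flag clones about three robust standard deviations from batch controls in both replicates, inspect them blind, then sequence and retest live. Heat rounds the lumen and could bias ratios, so before scaling up, pilot one control plate both fixed and live, checking that rab-11.1 still scores.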